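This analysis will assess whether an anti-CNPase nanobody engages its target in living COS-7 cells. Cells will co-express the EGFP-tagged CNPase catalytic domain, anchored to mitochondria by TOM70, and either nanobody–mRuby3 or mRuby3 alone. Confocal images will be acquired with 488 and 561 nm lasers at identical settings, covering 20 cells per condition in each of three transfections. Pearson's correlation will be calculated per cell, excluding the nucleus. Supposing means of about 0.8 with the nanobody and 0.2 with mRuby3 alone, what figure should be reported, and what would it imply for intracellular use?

I'm asking whether the red protein follows the green target onto mitochondria because of the nanobody, so I need to consider what else could raise the correlation.

My first thought is bleed-through. EGFP concentrated on mitochondria is bright, and its emission tail could put a copy of the green image into the red channel, especially if both lasers are on together. But the mRuby3-only cells contain the same mitochondrial EGFP and are imaged at the same settings. Any leak is therefore already included in their 0.2, along with shared effects of cell thickness. For leakage to produce 0.8 only with the nanobody, the fusion would have to be so faint that stray green dominated its channel. Fusions can be dimmer than free mRuby3, but that would take an extreme difference, evident in the raw intensities. EGFP is also barely excited at 561 nm. I don't find this a credible explanation for the gap.

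Could the nanobody go to mitochondria on its own, or aggregate? Some nanobodies fold poorly in the reducing cytosol, but aggregates would generally form separate puncta and lower the correlation. Reaching 0.8 would require it to trace the mitochondrial network closely, and it has no targeting sequence to take it there. Binding to the displayed CNPase domain, against which it was raised, is much the simpler explanation.

I would report a mean Pearson's coefficient of about 0.8 with the nanobody against 0.2 with mRuby3 alone, a difference of about 0.6, with the spread across the three transfections. No bleed-through correction is called for, and the coefficient is neither a fraction bound nor an affinity. The result indicates that the nanobody folds and engages the CNPase catalytic domain in living COS-7 cytoplasm, supporting its use as an intrabody. Detecting endogenous CNPase or inhibiting the enzyme would be separate questions.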